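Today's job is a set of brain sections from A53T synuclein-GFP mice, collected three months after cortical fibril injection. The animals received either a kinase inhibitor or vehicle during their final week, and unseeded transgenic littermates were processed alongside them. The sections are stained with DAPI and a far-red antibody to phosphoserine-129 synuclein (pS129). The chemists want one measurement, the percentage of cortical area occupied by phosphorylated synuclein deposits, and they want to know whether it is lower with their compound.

My first thought is to threshold the pS129 channel. Is there any reason not to in these animals?

There would be if I were estimating how many inclusion-bearing cells are dying. Some inclusions in synuclein-GFP mice lack pS129, and those often accompany pyknotic nuclei, so using the antibody as the entry requirement understates death. For that job I would find inclusions by their GFP shape, read pS129 afterwards, and separate long-lived astrocytes from neurons.

But the chemists have asked for the area of phosphorylated deposits. The antibody detects exactly that quantity. An inclusion without pS129 properly contributes nothing, and my denominator is tissue area, so there is no population of cells from which the dying ones could be dropped. Ordinary thresholding is right, and I'll proceed as follows.

1. I'll have a colleague code the slides, and I'll take evenly spaced sections through the same cortical levels in every mouse.
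2. I'll image DAPI at 405 nm and pS129 at 640 nm with constant, nonsaturating settings, mixing the groups within each session.
3. I'll draw the cortical boundaries on DAPI, excluding folds, tears and the needle track by the same rule throughout.
4. I'll use the unseeded littermates to choose one intensity threshold and minimum object size that reject background and diffuse staining. Then I'll inspect some coded overlays to make sure the masks follow the deposits.
5. For each mouse, I'll calculate 100 × total pS129-positive area / total cortical area sampled.
6. I'll break the code and report the difference between inhibitor and vehicle with a confidence interval, treating each mouse as one observation.

I'll label the result as pS129-positive deposit area. If it is convincingly smaller in the treated animals, I can tell the chemists that their compound lowered the measure they asked about.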